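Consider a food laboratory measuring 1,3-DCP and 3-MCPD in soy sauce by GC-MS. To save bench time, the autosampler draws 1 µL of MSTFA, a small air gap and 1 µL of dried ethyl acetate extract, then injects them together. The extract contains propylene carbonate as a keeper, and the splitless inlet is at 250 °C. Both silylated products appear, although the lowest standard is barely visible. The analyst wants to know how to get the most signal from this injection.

Lower the inlet to about 100 °C. The liner is the reaction vessel here, and MSTFA boils near 130 °C, so a conventional hot inlet probably sweeps it away before silylation finishes. Going much colder impairs reaction, transfer and precision.

Begin with 60 seconds splitless, helium at 1.5 mL/min, a 60 °C oven and a deactivated retention gap. For a fully converted reference, heat equal volumes of standard and MSTFA at 70 °C for 60 minutes under an unpierced septum. Apparent yield is the co-injection peak area divided by the reference area, corrected to equal injected amounts.

Expect only a third to a half. A programmable inlet can raise this to half or more: start at 60 °C and ramp at 2 °C/s to 250 °C, with 120 seconds splitless. Since conversion remains partial, add a labeled analogue of each analyte before extraction and inject calibrants identically.

Results differ between laboratories, so test temperatures on either side of 100 °C, about four injections each, and choose by the limiting analyte's yield and precision.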